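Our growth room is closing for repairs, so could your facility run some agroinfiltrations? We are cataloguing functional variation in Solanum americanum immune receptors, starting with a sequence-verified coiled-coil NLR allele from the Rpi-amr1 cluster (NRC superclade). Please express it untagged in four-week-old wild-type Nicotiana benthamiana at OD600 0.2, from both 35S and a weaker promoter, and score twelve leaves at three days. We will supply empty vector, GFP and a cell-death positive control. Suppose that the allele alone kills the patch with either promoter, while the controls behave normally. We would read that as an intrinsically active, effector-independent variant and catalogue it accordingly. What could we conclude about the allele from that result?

Normal empty-vector and GFP patches would exclude infiltration damage or Agrobacterium alone as the cause of death. Sequence verification and the absence of a tag remove cloning errors and tag-induced activation. Killing from the weaker promoter would make extreme overexpression a less likely explanation, although expression could still exceed native levels. The result would thus show that the allele triggers death without a supplied effector.

Calling that intrinsic activity requires a further premise, namely that nothing in the assay leaf activates the receptor. This is reasonable when an engineered mutant is compared with a parent receptor that stays quiet in the same host. Here, a natural allele is being moved between species without such a comparison.

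Nicotiana benthamiana is not an inert background for this receptor. Sensors in the NRC superclade signal through helper NLRs, so the allele would be working with foreign NRCs, among other proteins with which it has not been selected to coexist. A receptor that is properly restrained in Solanum americanum could fire because it is mismatched with one of those partners, or because it recognises a Nicotiana protein as though it were an effector.

Either mechanism could kill with both promoters, in all twelve leaves, while every control behaved normally. An NRC knockout would not settle the matter, since a truly autoactive sensor would also need its helpers. Moreover, a strongly autoactive allele would be expected to cause necrosis or stunting in its source plant unless silenced or suppressed, so a host-specific trigger is a serious alternative for a natural variant.

The explanations separate in the native background. Death after expression in S. americanum, ideally the source accession and with a matched empty-vector patch, would support autoactivity. Survival despite confirmed expression would point to dependence on the host.

The infiltrations can proceed, but a positive result should be catalogued as “causes cell death in N. benthamiana without a co-expressed effector”. The label “intrinsically active” should be withheld pending that native-host test.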